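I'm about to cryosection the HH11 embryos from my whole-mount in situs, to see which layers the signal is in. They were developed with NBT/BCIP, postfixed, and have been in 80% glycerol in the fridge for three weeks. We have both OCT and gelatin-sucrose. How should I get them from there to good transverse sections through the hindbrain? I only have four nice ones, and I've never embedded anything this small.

I'd use gelatin-sucrose, because you can orient the embryo under a dissecting microscope and trim the block before freezing. Three weeks in glycerol is fine, but wash it out thoroughly or the tissue will cut badly. Take a spare embryo through first.

Photograph your four, then step through 50% and 25% glycerol into PBS, 30 minutes each, followed by three longer PBS washes. Leave them overnight in 15% sucrose in PBS at 4°C. Infiltrate in 7.5% gelatin, 15% sucrose at 37 to 38°C for two to four hours, transferring with a wide-bore pipette.

Lay each embryo on a set gelatin base, cover with warm gelatin and straighten with a needle. Chill, then trim a small block with one face perpendicular to the hindbrain, marking the head end. Freeze in isopentane at about -60°C and attach with OCT.

Cut 14 to 16 µm sections at about -25°C onto Superfrost Plus slides, or 20 µm for faint signal. Collect everything in order, using the otic pits to locate rhombomeres 5 and 6. Dry for two hours, remove the gelatin in 37°C PBS and use an aqueous mountant, since solvents can damage the stain.

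If the gelatin won't cut well, OCT after 30% sucrose also works, though orientation is harder. Either way, leave some surrounding membrane as a handle.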